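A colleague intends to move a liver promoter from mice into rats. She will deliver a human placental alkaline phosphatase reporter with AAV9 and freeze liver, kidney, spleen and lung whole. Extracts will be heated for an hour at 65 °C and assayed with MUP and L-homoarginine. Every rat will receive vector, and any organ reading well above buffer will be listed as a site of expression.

The plan needs vehicle-injected rats and some fixed kidney. In male C57BL/6 mice, kidney homogenates read high in this assay without any vector, despite both suppression steps. Whether rat kidney does the same is unsettled, but if it does, her scoring rule will list kidney as a site of expression whatever the promoter is doing. The precautions for mice are the place to start.

She should first check kidney and liver from about three untreated rats, using 30 µg protein per well, a buffer blank and placental phosphatase standards. If kidney slopes sit with liver and the blank, she can analyze kidney just as she does the other organs.

The most valuable change to the main experiment is to assay vehicle kidneys together with treated kidneys. Buffer contains no tissue, and spleen or lung cannot show what a kidney extract does by itself. The same vehicle animals will supply baselines for her other organs, where low values justify the usual interpretation.

She should also divide each kidney before freezing and fix one portion in paraformaldehyde. These portions should be stained with nitroblue tetrazolium and X-Phos in a batch containing vehicle kidney and a known positive tissue.

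Her scoring rule then needs rewriting. A high kidney value counts as expression only when it is above the vehicle values and is backed by staining or reporter mRNA. Similarly high values in both groups, with a negative stain, count as background. In that event she can drop kidney from the quantitative table, state the reason, and report the histology, without claiming to have excluded low expression. A high value lacking these controls stays unresolved and is no basis for calling the promoter leaky.

I recommend going ahead once the pilot, the vehicle group and the divided kidneys are written into the protocol.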